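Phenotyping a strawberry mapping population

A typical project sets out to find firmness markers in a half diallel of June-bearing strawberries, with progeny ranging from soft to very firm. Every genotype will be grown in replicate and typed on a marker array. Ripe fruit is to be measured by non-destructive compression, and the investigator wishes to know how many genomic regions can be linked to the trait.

A count based on compression alone may be misleadingly low, even zero. In such material, nine-point ratings of skin and flesh by trained assessors detect associations that a compression tester does not, although ratings and readings correlate. How widely this extends is unsettled, so record both on the same berries, instrument first. Compare heritability, Vg/(Vg + Ve/r), from genotypic variance, residual variance and replicate number, together with cross-validated genomic predictive ability. Map the two ratings as the main traits unless the instrument performs as well on both.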